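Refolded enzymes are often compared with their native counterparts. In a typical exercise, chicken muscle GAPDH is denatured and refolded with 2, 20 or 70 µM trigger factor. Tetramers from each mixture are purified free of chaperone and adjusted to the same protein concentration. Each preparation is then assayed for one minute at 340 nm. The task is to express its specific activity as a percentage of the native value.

When chaperone accompanies nearly folded subunits into an assay, rebinding delays their assembly. Early slopes then undercount refolding, and one must record past the lag and fit the steepest linear segment. These preparations, however, contain assembled tetramers and no chaperone, so that delay cannot arise.

Ordinary initial rates are appropriate, and one minute is sufficient. Fit the opening straight portion of each trace, subtract the blank slope, and divide by the mass of enzyme assayed. Divide this by the corresponding native value and multiply by 100.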